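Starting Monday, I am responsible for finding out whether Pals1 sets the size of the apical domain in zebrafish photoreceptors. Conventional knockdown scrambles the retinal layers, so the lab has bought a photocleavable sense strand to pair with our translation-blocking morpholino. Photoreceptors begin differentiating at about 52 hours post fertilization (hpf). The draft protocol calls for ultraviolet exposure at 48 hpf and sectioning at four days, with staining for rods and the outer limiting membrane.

A quick run of that protocol could wrongly clear Pals1 of any late role. The retina already contains the protein, and stopping translation at 48 hpf leaves little time to lose it. For polarity proteins in these cells, even a ten-hour head start can produce almost nothing.

I will irradiate at about 30 hpf, which is 52 minus a 22-hour lead. Layering is unfinished then, but residual protein will probably see it largely through. Because the exact lag is uncertain, I will compare 24, 30, 36 and 42 hpf and settle on the latest with a robust defect and intact layers. No negative counts until staining shows depletion at 52 hpf.

Beforehand, I will anneal the strands at about 1:1 and find an exposure that reproduces conventional knockdown when given at 5 hpf. Unirradiated injected siblings will stay until fixation.

My readout is the distance from outer limiting membrane to inner segment tip, divided by the distance from outer plexiform layer to that tip. I could lose half or more of the rods, so I will confirm differentiation and report counts too.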